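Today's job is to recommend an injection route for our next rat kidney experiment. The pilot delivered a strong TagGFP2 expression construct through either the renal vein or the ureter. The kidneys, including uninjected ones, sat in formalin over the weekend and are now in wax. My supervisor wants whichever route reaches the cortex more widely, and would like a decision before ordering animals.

What I need is a trustworthy distribution map. I could stain everything for two days, yet plentiful TagGFP2 sometimes comes through embedding still fluorescent. Finding out costs about an hour, provided I look before any hot retrieval buffer touches the tissue.

I'll cut pairs of 5 μm sections and store one of each. Its partner gets a brief melt near 60°C, followed by xylene twice, 95% ethanol, 75% ethanol and distilled water, at 3 minutes a jar. After mounting in water-based DAPI antifade, I'll image promptly through the FITC cube, fixing exposure just below clipping.

Tubules autofluoresce, so I must compare cortex with uninjected cortex and accept only clearly brighter cells without a matching red glow.

The costly mistake would be rejecting a route because its cells were too dim to see. Survival differs from lab to lab, however strong the promoter, and what holds in mouse lung may fail here. Before recommending anything, I'll immunostain stored partners from a known positive kidney for each route, plus any dark or uncertain ones. Matching patterns would justify the quick maps. Many extra cells would mean ranking the routes by antibody staining.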